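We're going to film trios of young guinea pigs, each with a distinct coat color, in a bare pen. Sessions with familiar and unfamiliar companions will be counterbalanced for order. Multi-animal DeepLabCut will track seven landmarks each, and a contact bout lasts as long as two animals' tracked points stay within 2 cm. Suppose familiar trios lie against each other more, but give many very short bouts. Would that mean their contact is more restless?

Most people would ask about habituation to the pen, but your counterbalancing covers that.

I'd focus on the fact that you're timing an unbroken state with a tracker that the state itself may interrupt. Merged outlines probably make it hard to group detections into individuals, so points flicker out, and one long event gets recorded as several short ones.

Two guinea pigs resting side by side could thus appear to part and reunite repeatedly, making your most settled trios look restless. Contact dropout happens in mice, where heavier labeling barely improves it. For your species it's a suspicion, so watch whether bouts end with real separations or with missing points before interpreting them.

If points are vanishing, take advantage of those coats. With distinguishable mice that stay in view, single-animal DeepLabCut can recover more correct contact keypoints when each individual has its own body parts. Try `multianimal=False` with 21 parts (`cream_nose`, `ginger_nose` and so on). Label all three animals, including lots of resting contact, about 200 frames per round until accuracy plateaus. On held-out huddles, compare both modes by the proportion of all hand-labeled points they get right, and check for misplaced points, which could also break a bout. Then recalculate bout lengths with the better model.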